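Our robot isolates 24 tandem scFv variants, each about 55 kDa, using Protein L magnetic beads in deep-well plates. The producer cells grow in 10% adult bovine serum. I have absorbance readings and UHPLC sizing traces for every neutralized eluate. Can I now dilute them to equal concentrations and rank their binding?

First assay the eluates for bovine IgG, which can carry over on Protein L despite the binding charts and inflate your concentrations. If it is present, add Protein G beads, apply the magnet and **keep the liquid**. The beads take IgG and leave Fc-free fragments, though you should confirm each variant's recovery. Albumin–product complexes and a roughly 50 kDa kappa species may remain, and the latter can share your monomer peak. Before normalizing, blot for albumin and check silver-stained gels for a 50 kDa band that halves on reduction.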